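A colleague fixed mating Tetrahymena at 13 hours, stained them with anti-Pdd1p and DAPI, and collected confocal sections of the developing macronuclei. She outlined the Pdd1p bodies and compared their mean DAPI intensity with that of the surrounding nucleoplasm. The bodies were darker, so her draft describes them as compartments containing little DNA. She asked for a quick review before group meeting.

Such images record dye binding, and these bodies apparently bind DAPI poorly. They stain intensely with anti-DNA antibody, so they probably concentrate DNA, reversing her conclusion. She should repeat the staining with an antibody against double-stranded DNA, outline bodies by Pdd1p, and report background-subtracted body-to-nucleoplasm ratios for both labels as relative staining. She can expect values above one for the antibody and below one for DAPI. In situ hybridization for a repeated eliminated element would supply independent support. Simply changing dyes is unsafe, because the unexplained bias might affect those too.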